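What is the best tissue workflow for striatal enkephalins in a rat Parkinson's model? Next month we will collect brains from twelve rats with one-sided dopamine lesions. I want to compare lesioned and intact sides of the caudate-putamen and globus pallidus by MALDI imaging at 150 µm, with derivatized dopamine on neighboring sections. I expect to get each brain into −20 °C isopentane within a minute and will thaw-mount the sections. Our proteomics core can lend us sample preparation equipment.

Make one major change, which is to heat each fresh brain to 95 °C before you freeze it.

Even at your speed, freezing and thaw-mounting leaves many intact enkephalins at around a half to a sixth of their signal in heated tissue, while fragments come out some two to ten times higher. Some proenkephalin peptides disappear from the caudate-putamen yet still show in the globus pallidus. You could end up comparing two blank areas in one of the very regions you care about.

Peptidases acting after death are the likeliest culprit, though heat may also help peptides extract or ionize. Enzymes can resume work when frozen tissue thaws, whereas most never recover from 95 °C.

Here is one workflow that does the job.

1. Ask the core for a conductive heat stabilizer and set it beside the dissection area.
2. Put the whole brain in the holder, evacuate it and start a minimal-compression program one minute after decapitation. Keep that timing for all twelve rats.
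3. Freeze the treated brain and keep it at −80 °C.
4. Cut 12 µm sections containing both sides.
5. Wash the peptide slides in 45 mL of chloroform for 35 seconds.
6. Coat them with 2,5-dihydroxybenzoic acid at 25 mg/mL in 50% acetonitrile with 0.2% trifluoroacetic acid, and acquire your images.
7. On the dopamine slides, normalize to sprayed deuterated dopamine that undergoes the same derivatization. In heated tissue this reduces ion suppression artifacts that survive root-mean-square normalization.

You may see a little compression, drying or a few small voids, but the maps can still be usable at 150 µm. Should no stabilizer be available, you can still map many peptides, provided you report fragment-to-parent ratios and never call a blank region peptide-free. With a month in hand, arrange the loan now and heat all twelve brains.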